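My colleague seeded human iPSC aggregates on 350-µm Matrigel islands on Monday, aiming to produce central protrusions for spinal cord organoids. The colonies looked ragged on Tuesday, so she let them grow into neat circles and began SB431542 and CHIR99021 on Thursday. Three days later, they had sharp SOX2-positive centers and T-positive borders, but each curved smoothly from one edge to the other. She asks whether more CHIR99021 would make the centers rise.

The first thing to change is the day of induction. Tuesday's ragged colonies were probably closer to the right state. Islands that are full when the drugs arrive mostly become domes, whereas those that are at least about half covered, with matrix still exposed, usually protrude.

Her staining does not clear the starting density. Confinement usually produces a SOX2 center and T border even in overcrowded colonies. Crowding may upset the forces that lift the center, although that explanation is unproven.

She should repeat the run as follows.

1. Seed aggregates on the same size of island, feed the next morning and inspect that afternoon.
2. Begin when most islands are at least about half covered and still have bare patches. If they have already filled, reseed with fewer cells.
3. Give 10 µM SB431542 and 3 µM CHIR99021 for three days, replacing the medium daily. Center and edge should segregate on day two, with upward growth during day three.
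4. Judge shape from confocal side views, and record markers separately. A protrusion rises locally from a flat base, while a dome spans the colony.
5. Gently detach protruding colonies without enzymes. Grow each in its own low-attachment well with 20 ng/mL bFGF for six days.

The density effect is largely a qualitative observation, mainly from one line, and the best coverage is unsettled. She can find hers by inducing at roughly 50%, 70% and 90% alongside a confluent control, where coverage is cell-covered area divided by island area. Day-three protrusion frequency and height should decide the choice. Short of confluence, more cells tend to give longer protrusions.

If wide doughnuts appear, she should check the island diameter. They are typical of 500–700 µm islands, while central protrusions form at 200–350 µm.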